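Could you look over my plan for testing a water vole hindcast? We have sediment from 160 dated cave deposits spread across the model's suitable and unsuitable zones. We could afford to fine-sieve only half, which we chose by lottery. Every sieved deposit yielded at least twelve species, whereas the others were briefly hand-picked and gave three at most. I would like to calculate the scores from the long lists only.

Go ahead with the sieved deposits. Dropping short lists can depress specificity and AUC when rich sites are concentrated where the model predicts suitable habitat, because easy true negatives disappear. Here a lottery decided which lists became long, so richness has no systematic link to suitability, and you gain more trustworthy absences.

Set the threshold from modern records and match each deposit to its time slices. Report sensitivity (the fraction of presences predicted suitable), specificity (the fraction of absences predicted unsuitable) and AUC, with the numbers of presences and absences.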